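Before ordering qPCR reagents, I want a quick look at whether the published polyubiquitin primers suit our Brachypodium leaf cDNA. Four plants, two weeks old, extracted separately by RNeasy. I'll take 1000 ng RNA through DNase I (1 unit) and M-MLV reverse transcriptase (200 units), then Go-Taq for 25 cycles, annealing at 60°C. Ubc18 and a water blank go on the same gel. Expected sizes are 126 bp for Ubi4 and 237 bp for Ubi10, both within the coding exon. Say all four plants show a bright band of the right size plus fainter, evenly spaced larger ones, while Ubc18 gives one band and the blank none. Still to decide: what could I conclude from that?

Polyubiquitin genes encode head-to-tail copies of the 76-amino-acid ubiquitin unit, so the coding sequence repeats every 228 bp. The repeats are similar enough that primers placed within them can often bind at several positions. The nearest forward and reverse sites give the intended product, and sites further apart give products longer by multiples of 228 bp. The shortest amplifies most efficiently and should be brightest.

That predicts bands at about 126, 354 and 582 bp for Ubi4, and 237, 465 and 693 bp for Ubi10. A bright band with a fainter, evenly spaced ladder in all four plants is just this pattern. The single Ubc18 band suggests that the cDNA and PCR are working normally, and the clean blank argues against contaminated reagents.

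Could leftover genomic DNA be responsible? With the primers inside one exon, it would give the same sizes as cDNA, so the gel cannot tell the two apart. However, the RNA has been column-purified and DNase-treated, polyubiquitin transcripts are abundant, and 25 cycles is unlikely to bring trace DNA up to a bright band. More to the point, the repeats are present in the mRNA too, so perfectly DNA-free cDNA would still give the ladder. Further DNase treatment would not change the verdict on the primers.

I could conclude that both pairs amplify polyubiquitin from our leaf cDNA, but prime in more than one repeat and so fail to give a single product under these conditions. That makes them a poor choice for SYBR qPCR, where every product adds to the fluorescence. I would use Ubc18 as the candidate to take forward and, if I still want Ubi4 or Ubi10, redesign the primers against their unique 3′ untranslated regions.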